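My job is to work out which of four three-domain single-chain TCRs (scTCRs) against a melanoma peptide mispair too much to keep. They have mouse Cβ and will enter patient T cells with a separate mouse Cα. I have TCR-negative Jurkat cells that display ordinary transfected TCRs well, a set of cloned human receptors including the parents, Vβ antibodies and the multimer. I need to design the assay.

Too little CD3 would be the usual concern, but these cells export ordinary receptors well.

What matters more is that an empty host contains only the partners I choose to give it. If I offer a protein just one, it may settle for a match it would rarely make among better options. An α added by itself would have no β to capture it, and my scTCR would have no Cα. Staining could reach half the properly assembled level, and I might throw away a construct that behaves well in T cells.

Since almost any unopposed α gives rescue, only mispairing that outlasts competition will count. First I'll silence each scTCR with a CDR3α point mutation and check that, with Cα, it still reaches the surface but no longer binds multimer. Then I'll run both versions alone, with Cα, with α, with α and β, and with α and Cα, with and without β. I'll use the parental α and several unrelated human ones, and a nonparental, full-length β from another Vβ family.

Vβ staining will report mispairing where there's no Cα. Multimer binding restored to the mutant by parental α will report true Vα replacement. I'll favour constructs low on both under competition, whose unsilenced form still binds strongly with all the chains present, and confirm them in primary T cells against mutant plus Cα.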